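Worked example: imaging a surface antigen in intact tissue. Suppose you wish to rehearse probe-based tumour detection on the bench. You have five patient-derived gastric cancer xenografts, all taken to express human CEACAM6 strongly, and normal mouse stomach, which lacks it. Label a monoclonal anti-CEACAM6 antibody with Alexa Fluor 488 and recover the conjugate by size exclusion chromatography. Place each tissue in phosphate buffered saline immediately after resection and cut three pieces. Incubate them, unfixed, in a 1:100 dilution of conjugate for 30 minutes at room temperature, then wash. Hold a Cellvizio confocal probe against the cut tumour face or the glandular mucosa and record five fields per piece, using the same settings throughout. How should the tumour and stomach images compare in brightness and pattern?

Antibody staining was worked out on thin sections and dispersed cells, where antigen is exposed, free antibody washes away and little tissue lies behind the signal. I need to ask whether a fresh lump of tumour shares those properties.

My first thought is autofluorescence, since flavins, collagen and necrotic material all emit under 488 nm light. To mimic or swamp the staining, that glow would have to rival an abundant antigen carrying antibodies with several bright dyes each. That seems unlikely. There is no fixative-induced fluorescence, the confocal probe rejects much of the light from deeper tissue, and unstained gastrointestinal tissue is generally dim on this instrument, which is why clinical imaging uses fluorescein. An unstained piece would show the baseline.

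Access is less like a section, because in 30 minutes IgG will reach only roughly the outer few cell layers. However, CEACAM6 sits on the outside of the cell, and I am imaging the same cut face that was bathed in conjugate. A probe focused several tens of micrometres down could see weaker, patchier staining, so I would choose a shallow-imaging one, but an irregular cut face should still bring labelled cells into view.

I also wonder about washing, since gastric mucus and damaged cells can retain antibody. With free dye removed and no secondary antibody to bind mouse immunoglobulin, I would expect only haze or scattered spots, well short of the specific signal.

I therefore expect all five xenografts to be clearly brighter than normal stomach. Tumour fields should show fluorescence outlining cells in irregular clusters or distorted glands, sometimes as a honeycomb, with darker gaps for mouse stroma and some variation between fields. The glandular mucosa should be dark or faintly and diffusely fluorescent, without crisp membrane outlines.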